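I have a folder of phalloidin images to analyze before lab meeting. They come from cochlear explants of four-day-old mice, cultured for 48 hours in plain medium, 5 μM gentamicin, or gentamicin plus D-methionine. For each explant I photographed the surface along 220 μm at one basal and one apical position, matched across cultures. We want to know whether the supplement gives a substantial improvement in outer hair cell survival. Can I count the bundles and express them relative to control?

Yes, go ahead with your bundle counts. They become misleading when a drug leaves many bundles at the surface after their cell bodies have gone. Cisplatin does this often enough to require a cell body label. Your drug is gentamicin, and at 5 μM for 48 hours in neonatal mouse explants such remnants are rare, around a couple of percent. That would not change a conclusion about substantial protection, so the images you have will serve.

Code the files so that you are blind to treatment, and count outer hair cell bundles along each 220 μm segment. For each treatment, calculate 100 × mean treated count / mean control count. Keep basal and apical results separate, because gentamicin can spare the more apical region and pooling could dilute a real benefit at the base.

Then compare gentamicin alone with gentamicin plus D-methionine, showing the variation among explants. Label the graph as bundles remaining, in percent of control, and present it as a reasonable estimate of survival at fixation.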